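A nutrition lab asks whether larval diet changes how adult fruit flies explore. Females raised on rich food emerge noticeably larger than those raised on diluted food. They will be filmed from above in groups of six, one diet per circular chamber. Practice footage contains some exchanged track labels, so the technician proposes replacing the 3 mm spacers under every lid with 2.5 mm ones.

Each track arises from a fly's own behaviour and its response to the space around it. Write the measured mean as M = B + C, where B is unconfined behaviour and C depends on clearance above the body. Then:

M(rich) − M(diluted) = [B(rich) − B(diluted)] + [C(rich) − C(diluted)].

Identical lids leave bigger flies less clearance, so the last bracket need not vanish. Even a ceiling that permits walking can bend paths and imitate a diet effect. Between the sexes, expect a drop from 3 mm to 2 mm to shift female locomotion nearly half as much again as male locomotion, probably because of size.

A swap, however, mostly reassigns steps among flies, leaving their overall average almost unchanged. Therefore keep 3 mm and use each video's mean as one observation, correcting a few videos to confirm agreement. Report edge and centre separately, because pooling can hide central changes.

Height evidence is narrow: 2.5 mm is untested, and 3 mm may still confine. If the well-fed flies are unusually large, pilot both diets at two heights.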